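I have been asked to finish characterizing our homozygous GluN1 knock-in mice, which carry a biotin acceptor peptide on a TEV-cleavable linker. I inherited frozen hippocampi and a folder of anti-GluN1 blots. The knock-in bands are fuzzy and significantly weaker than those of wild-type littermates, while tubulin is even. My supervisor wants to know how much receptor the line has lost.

I cannot assume it has lost any. Even a small tag can smear a band and weaken detection, and more mice would only repeat that bias. I will make SDS-free lysates of both genotypes, incubate each with and without TEV, and confirm complete tag removal. Then I will blot everything together with anti-GluN1, checking that TEV leaves wild-type signal unchanged. My estimate will be mean knock-in over mean wild-type signal in the cleaved samples, normalized to tubulin. Recovery to about one would mean a detection artifact, whereas a low ratio would suggest real loss.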